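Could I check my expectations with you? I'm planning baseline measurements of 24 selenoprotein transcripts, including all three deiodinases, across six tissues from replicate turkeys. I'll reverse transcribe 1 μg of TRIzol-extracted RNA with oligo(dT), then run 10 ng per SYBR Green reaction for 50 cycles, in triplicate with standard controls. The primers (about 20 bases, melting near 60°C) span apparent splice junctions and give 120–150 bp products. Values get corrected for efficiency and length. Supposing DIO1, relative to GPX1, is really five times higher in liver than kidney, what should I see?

The quantity sought is a ratio of ratios: DIO1 over GPX1 in liver, divided by the same in kidney. RNA input cancels within each sample, while amplicon length and transcript-specific oligo(dT) bias largely cancel between tissues.

Unintended SYBR Green signal would not cancel. However, to halve a fivefold difference, it would have to roughly equal the true kidney DIO1 signal. Both genes should be well expressed in both tissues, so 10 ng should cross threshold well before the late cycles where primer dimers usually appear. Running 50 cycles does not alter that earlier crossing. Paralogues are generally divergent enough for specific 20-base primers to distinguish, and melt curves and no-template controls would expose most substantial side products.

Genomic DNA carried through TRIzol extraction is also unlikely to matter with junction-spanning primers and reasonably abundant transcripts. DIO3 is typically intronless, so its values depend more on clean no-RT controls, but that does not affect this comparison.

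The DIO1/GPX1 ratio should therefore come out about five times higher in liver than in kidney. At near-perfect efficiency, Ct(DIO1) minus Ct(GPX1) will be about 2.3 cycles smaller in liver. This need not mean five times more DIO1 per microgram of RNA, since GPX1 may also differ between tissues.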